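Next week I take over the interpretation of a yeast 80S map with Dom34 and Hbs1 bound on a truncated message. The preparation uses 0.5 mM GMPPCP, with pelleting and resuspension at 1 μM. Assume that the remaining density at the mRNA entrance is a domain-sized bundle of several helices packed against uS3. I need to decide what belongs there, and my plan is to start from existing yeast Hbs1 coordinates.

Is there any reason to distrust the usual route? The case that would give me pause is a small, detached feature at the latch between h18, h34 and uS3. In rabbit complexes with human Pelota and Hbs1l, such a feature can resemble GMPPCP after assembly at 0.5 mM, even once the sample is diluted. The evidence goes no further than anecdote, but for a blob of that size I would review peak reagent concentrations and try the nucleotide first.

What I have to explain is a bundle of helices. It has a protein fold and is far larger than GMPPCP, so the nucleotide is not a candidate, whatever its concentration during assembly. Density at the yeast mRNA entrance is already assigned to the Hbs1 N-terminal domain, which makes that domain the natural starting model. A dataset without nucleotide would add nothing to this decision.

I will dock the domain as a rigid body, check the lengths and packing of its helices against the map, and refine it in the ordinary way.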